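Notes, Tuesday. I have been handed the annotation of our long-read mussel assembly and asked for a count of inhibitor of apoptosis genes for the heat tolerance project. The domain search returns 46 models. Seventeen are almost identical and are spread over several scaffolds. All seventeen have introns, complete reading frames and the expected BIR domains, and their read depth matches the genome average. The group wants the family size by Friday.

Before I write down 46, I need to know what was copied to make those seventeen. A large DNA virus, integrated many times, could bring one host-like gene with each insertion. Viral genes can have introns and good domains, and depth would look normal because every copy exists. None of my checks settles this.

So I will search the loci against endogenous virus and repeat sequences, then align their flanks. If similarity runs through neighboring genes, I will collect BLASTN matches and extend a consensus to both termini, aiming for three supporting loci throughout. That could take hundreds of kilobases. I will look for viral polymerase, capsid and envelope genes with profile searches, since the proteins may be very divergent.

The key comparison comes from mapping the consensus back. Nonoverlapping matched length divided by consensus length estimates element copies, and half the element-host junction count should roughly agree. A value near seventeen would be suggestive, but I must still place each gene inside an element.

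Friday's table will separate virus-borne, unresolved and host copies, with only the last assessed for allelism and duplication.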